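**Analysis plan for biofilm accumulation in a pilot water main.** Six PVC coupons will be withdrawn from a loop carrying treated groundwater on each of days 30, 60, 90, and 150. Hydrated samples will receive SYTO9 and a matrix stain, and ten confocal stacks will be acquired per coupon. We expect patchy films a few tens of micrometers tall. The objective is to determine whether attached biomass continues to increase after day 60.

Biovolume will be interpreted only alongside cross-sectional views and independent measurements from the same coupons. Clusters in thin, patchy films can stain as shells, hiding severalfold growth equally in all replicates.

Each coupon will be divided before staining. The portion not imaged will be sonicated for about three minutes in filtered, dechlorinated water, scraped, and rinsed. Pooled suspensions will undergo flow cytometry with SYBR Green I, with and without propidium iodide. Intracellular ATP will equal total ATP less that in a 0.1 µm filtrate. Surface densities will equal concentration × pooled volume ÷ sampled area.

On every date, the largest clusters will be scored for dark cores in XZ and YZ. Affected stacks will yield both a lower-bound biovolume and a value with outlines filled. Filling is unvalidated and may include true voids, so it will be checked against counts.

If hollow clusters and unchanged biovolume accompany increasing counts and ATP, we will conclude that accumulation continued. Neither coverage nor maximum height will decide the outcome. Incomplete dispersal, sonication damage, and extracellular DNA will be acknowledged as possible counting biases.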